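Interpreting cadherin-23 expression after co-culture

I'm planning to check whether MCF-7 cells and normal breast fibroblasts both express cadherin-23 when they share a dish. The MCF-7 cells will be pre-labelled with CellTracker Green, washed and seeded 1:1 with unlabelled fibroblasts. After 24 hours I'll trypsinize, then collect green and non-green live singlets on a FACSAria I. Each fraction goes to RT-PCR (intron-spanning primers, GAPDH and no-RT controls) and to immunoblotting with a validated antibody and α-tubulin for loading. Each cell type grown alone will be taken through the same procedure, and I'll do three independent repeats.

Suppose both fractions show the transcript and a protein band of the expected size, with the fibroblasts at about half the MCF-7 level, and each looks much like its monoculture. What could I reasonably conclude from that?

Let's start with what sorting assumes. It suits cells like lymphocytes, which come singly and keep their labels to themselves. Ours are adherent and touch for a day, so could MCF-7 cells end up in the fibroblast tube? CellTracker Green is largely retained as thiol conjugates, and roughly one division should leave labelled cells bright. Some dye may transfer, but singlet gating and a gap between the gates should keep mixing low.

How much would we need? If fibroblasts expressed nothing, about half the material in their fraction would have to come from MCF-7 cells to give half the signal. A few per cent cannot do that. More decisively, fibroblasts grown alone show the same band, with no MCF-7 cells available to contaminate them.

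Sorting also assumes that making a suspension spares what we measure. Trypsin can clip surface cadherins, so our blot may favour the intact or intracellular pool. That could affect the ratio, but it would not create a correctly sized band together with a spliced transcript. Likewise, tubulin content can differ between cell types, so we should treat the twofold difference as approximate.

We can reasonably conclude that both MCF-7 cells and these fibroblasts express cadherin-23 RNA and protein, alone and in co-culture, with fibroblasts showing roughly half the normalised signal and no large change after 24 hours together. Whether the protein sits at the surface or at contacts between the two cell types would need staining of undisturbed cultures.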